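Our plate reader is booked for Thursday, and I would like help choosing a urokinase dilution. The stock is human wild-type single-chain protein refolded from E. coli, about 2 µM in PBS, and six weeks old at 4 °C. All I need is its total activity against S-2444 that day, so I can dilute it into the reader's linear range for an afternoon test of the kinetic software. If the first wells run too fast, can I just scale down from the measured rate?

The colour in each well comes from every molecule that hydrolyses S-2444, so the slope adds the contribution of two-chain enzyme to whatever the precursor supplies. In a stock like yours, two-chain urokinase activates more precursor during refrigeration, and activity rises about tenfold in a month without inhibitor. That is a problem when someone calls the slope the intrinsic activity of single-chain protein, and it is the reason for storing such samples with benzamidine.

You only want the total on Thursday, and you are assigning none of it to uncleaved protein. The sum is exactly the quantity you need, so you can take the rate at face value.

1. On Thursday, make a short dilution series in the buffer you will use that afternoon. A final concentration of 100 nM is a reasonable starting point, with twofold steps below it.
2. Warm the plate and solutions to 37 °C, and start the reactions with S-2444 at a final 50 µM, pH 7.4. Include wells with substrate and buffer alone, and use the same well volume as in your software test.
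3. Follow absorbance at 405 nm, fit the early straight portion of each trace, and subtract the blank slope.
4. Find the dilutions whose traces stay straight for your intended reading time and whose slopes halve when the protein is halved. If the strongest wells bend too soon to fit, work from the weaker ones.
5. Starting from a well in that range, calculate the concentration you need as the tested concentration multiplied by the desired slope and divided by the measured slope.
6. Run a well at that concentration to confirm the choice.

You have no need for a fresh preparation, an inhibitor or a size-exclusion step. Dilute the existing stock according to Thursday's rate and use it that afternoon.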